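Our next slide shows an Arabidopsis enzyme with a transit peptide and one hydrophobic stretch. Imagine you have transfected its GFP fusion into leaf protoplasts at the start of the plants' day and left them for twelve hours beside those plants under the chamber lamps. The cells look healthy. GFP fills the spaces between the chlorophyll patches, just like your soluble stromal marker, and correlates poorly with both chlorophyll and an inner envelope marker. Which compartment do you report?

Getting into a chloroplast and getting to its thylakoids are separate steps, and the second can depend on light. That is why a thylakoid protein can look stromal after protoplasts spend a night in darkness. Insertion may need the stronger proton motive force of illuminated membranes, although that explanation is unproven. Had these cells been kept dark, you would want a lit sample before answering.

Now look at where they actually were. They spent all twelve hours under the lamps, during the plants' own day. Delivery had the light it might need, so a stall caused by darkness cannot explain this picture.

Go ahead and read it in the ordinary way. Calculate both correlations across roughly sixteen cells. A chlorophyll value near zero argues against thylakoids, where you would expect something around 0.7. Poor agreement with the envelope marker argues against the envelope, and the pattern matches your soluble control. Report that the fusion is stromal. A hydrophobic stretch in a prediction does not overrule those observations, and you have no reason to repeat the incubation under different lighting.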